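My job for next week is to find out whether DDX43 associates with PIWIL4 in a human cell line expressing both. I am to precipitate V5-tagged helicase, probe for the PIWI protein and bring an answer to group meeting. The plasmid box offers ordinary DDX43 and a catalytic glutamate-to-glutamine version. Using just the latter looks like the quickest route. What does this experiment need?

A rushed blot with only the mutant could have me reporting "no interaction" when my bait choice had lost the partner. In silkworm cells, this substitution makes DDX43 retrieve less Ago3 than wild type without added ATP, even though it traps Siwi on Vasa. Its tight hold on RNA with ATP is therefore no reassurance.

So I'll transfect ordinary DDX43. My first lysate gets 1 mM EDTA and neither magnesium nor ATP. That helps both wild-type insect complexes in one cell line, but I need to find out what my human pair prefers.

From the same harvest I'll make a second lysate with 5 mM magnesium acetate and a third with magnesium and AMP-PNP. I mustn't drop the third, because although nucleotide evicts some partners, others, like ALYREF on UAP56, depend on it.

Each gets an IgG control, an hour of binding at 4°C and three washes in matching buffer. I'll subtract background from PIWIL4, divide by recovered V5 bait, and repeat the strongest condition before the meeting.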